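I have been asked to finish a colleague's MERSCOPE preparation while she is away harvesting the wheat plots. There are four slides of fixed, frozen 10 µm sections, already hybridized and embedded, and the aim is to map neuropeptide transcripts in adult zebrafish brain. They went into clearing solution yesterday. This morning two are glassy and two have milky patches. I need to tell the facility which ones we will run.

Milky patches arise when material left in the gel scatters light, usually protein and lipid that clearing has yet to remove. If these were young wheat spikes, I would expect a lasting outline, probably from cell walls, and I would stop digestion after a day and go by background fluorescence and DAPI. But these are fish brains, which have no such walls. Transparency is a reasonable endpoint, and two slides have already reached it.

I will therefore follow the manufacturer's animal tissue instructions. I will check her notes to confirm that all four dishes received enzyme, make sure the milky gels are submerged, and continue clearing within the guide's time and temperature limits. I will look again each morning, and turn to the advice on resistant tissue if the patches stop shrinking.

The glassy pair can go ahead through the usual background check, washes, and DAPI and PolyT staining. I will offer the facility those two first and book the others once they have cleared.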